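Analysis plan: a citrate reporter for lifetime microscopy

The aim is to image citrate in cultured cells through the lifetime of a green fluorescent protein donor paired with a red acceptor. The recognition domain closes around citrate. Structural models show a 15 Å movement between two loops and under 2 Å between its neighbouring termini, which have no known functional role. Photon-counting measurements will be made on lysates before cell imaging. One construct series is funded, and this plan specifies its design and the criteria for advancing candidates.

**Design.** The series will comprise terminal fusions to the intact domain, covering every pairing of available native and circularly permuted fluorophores. Candidates will not be ranked by predicted displacement. Lifetime reports the same transfer efficiency as an emission ratio, so it too depends on dipole orientation, and nearly stationary termini may respond through rotation. Double loop insertion risks a domain that cannot fold or close.

**Primary measure.** We will calculate E = 1 − τ(sensor)/τ(donor alone) at low and high citrate, using the matching donor variant under each condition. Reproducible, reversible changes of either sign will qualify if emission spectra also show the two peaks moving oppositely. Brightness changes alone will not qualify.

**Refinement.** Each linker in qualifying constructs will be tested at three, five and seven residues. Purified finalists will be titrated with citrate, related metabolites and mixtures, then recalibrated in cells.

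**Limits.** The preference for termini rests on little comparative evidence, and a response will not prove rotation. If no pairing qualifies, we will propose insertions in exposed loops remote from the pocket.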